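Evidence that an early stage has succeeded overstates final success whenever later stages can fail separately. Microscopic channels moulded in a water-softening composite illustrate this. They have nearly the intended depth when peeled off, but can lose half or more during soaking and heat sealing, so early inspection exaggerates the eventual flow.

So does counting malaria cysts in mosquito guts. At moderate temperatures nearly every such infection goes on to the salivary glands, but in the heat most do not. A shortcut that is dependable under one condition can thus fail under another.

**Worked case**

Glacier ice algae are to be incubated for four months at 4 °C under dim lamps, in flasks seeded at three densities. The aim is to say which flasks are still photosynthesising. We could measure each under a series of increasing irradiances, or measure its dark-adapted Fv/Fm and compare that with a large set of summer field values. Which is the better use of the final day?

The field comparison carries a shortcut into new conditions. Summer populations resemble the mosquitoes at moderate temperature, in that the early sign and the final function occur together. Incubated cells need not preserve that link, so matching ratios could lead us to count inactive flasks as active.

Choose the irradiance series, known as a rapid light curve. After months of incubation, these algae can show a typical field Fv/Fm of about 0.5 and no measurable electron transport. Use nine 20-second steps to about 3,500 µmol photons m⁻² s⁻¹, calculating relative transport as 0.5 × irradiance × (Fm′ − F)/Fm′. Reserve "active" for flasks that respond. A ratio alone supports only the statement that variable fluorescence remains detectable.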